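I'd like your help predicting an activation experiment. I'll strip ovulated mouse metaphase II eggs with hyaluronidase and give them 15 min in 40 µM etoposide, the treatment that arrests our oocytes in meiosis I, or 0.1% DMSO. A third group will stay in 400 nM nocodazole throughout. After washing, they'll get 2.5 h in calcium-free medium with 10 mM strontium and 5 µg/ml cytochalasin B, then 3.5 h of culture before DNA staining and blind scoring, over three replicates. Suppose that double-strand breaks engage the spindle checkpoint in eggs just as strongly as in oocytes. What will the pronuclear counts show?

Strontium triggers calcium oscillations that remove Emi2, allowing the APC/C to destroy cyclin B and securin. An active spindle checkpoint inhibits the APC/C separately, so calcium does not readily override it. The nocodazole group tests exactly this.

Poor etoposide entry into eggs could imitate a missing damage response, but uptake would have to be much lower than in oocytes. That is unlikely for a membrane-permeant drug at 40 µM in denuded cells of nearly identical size and membrane composition. Timing also deserves thought, because the checkpoint must engage before strontium commits the eggs to anaphase and must persist after washout. However, breaks form within minutes, checkpoint signalling is fast, and exposure, washing and the lag before anaphase all provide time. The same brief treatment produces a lasting arrest in oocytes, so wholesale escape is unlikely under the stated supposition.

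Most DMSO eggs should therefore show pronuclei at six hours, usually two because cytochalasin B prevents second polar body extrusion. Nocodazole eggs should show almost none. Etoposide eggs should resemble the nocodazole group, with most retaining condensed chromosomes and no pronuclei, and a minority escaping, roughly in line with the fraction that escapes arrest in meiosis I.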